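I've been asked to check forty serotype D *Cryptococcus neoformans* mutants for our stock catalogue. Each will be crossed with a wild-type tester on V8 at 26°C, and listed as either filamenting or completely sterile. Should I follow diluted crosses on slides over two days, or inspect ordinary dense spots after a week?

A week is long enough for an early difference to fade. Fish-tank bacteria can look normal soon after antibiotic dosing ends, possibly because the water is exchanged. In this fungus, a repressor mutant can even filament by 8 hours and later have a thinner fringe than wild type. Labs' results are mixed, so I'd check onset and sparse interiors if I were assigning gene function.

But that reversal misleads only when I rank crosses as stronger or weaker, and the catalogue records no ranking. A thin fringe and a thick one earn the same entry. I'll use ordinary spots, mix partners equally, include the usual wild-type cross, and record after a week whether each has filamented at all.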